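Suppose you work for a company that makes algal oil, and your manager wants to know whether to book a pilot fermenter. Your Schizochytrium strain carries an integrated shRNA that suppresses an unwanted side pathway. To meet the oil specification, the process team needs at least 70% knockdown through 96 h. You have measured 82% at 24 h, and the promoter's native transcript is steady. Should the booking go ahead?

You appear to have twelve points to spare, but your best estimate actually falls short. Silencing in Schizochytrium wears off as a culture ages, and a steady promoter does not protect you. One possible explanation is that the cells have no RNA-dependent RNA polymerase, or RdRP, to amplify the signal.

So begin by asking whether your strain has an RdRP from any source. If it does not, discount the early figure. Supplying the enzyme improves four-day knockdown by something like 20%, and we use that recovery as a stand-in for the loss. Read as percentage points, it gives 82 minus 20, or 62%. Read as a relative gain, it gives 82 divided by 1.2, or about 68%. Notice that both miss the requirement.

How much should you trust those numbers? They are estimates with no fitted decay curve behind them, and some constructs hold up well. Try a loss as small as 5 points and as large as 35, limits that are a matter of judgement. You get 77% down to 47%. If you model oil composition, let the side pathway regain capacity over time in each case. Your threshold lies inside the range, so tell your manager that the booking should wait for a late measurement.

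To get it, grow three independent transformants beside the parent and sample at 24, 60 and 96 h. Divide each transformant's normalised target mRNA by the parent's at the same hour, and subtract the result from one. Repeating the day-one assay over many passages will not do, because you would always be looking at young cultures.

If repression proves inadequate, run the construct with and without added RdRP for the full fermentation. You can also combine different promoter strengths and target positions, with promoters usually giving the wider spread. Choose the winner during oil production. Finally, remember that another species, an RdRP strain or CRISPR interference needs its own time course before you apply any discount.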